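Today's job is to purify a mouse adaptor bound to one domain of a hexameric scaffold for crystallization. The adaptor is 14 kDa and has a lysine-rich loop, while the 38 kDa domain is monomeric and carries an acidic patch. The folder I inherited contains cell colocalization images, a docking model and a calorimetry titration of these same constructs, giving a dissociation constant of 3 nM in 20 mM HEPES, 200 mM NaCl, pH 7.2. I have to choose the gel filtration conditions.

Charged surfaces and a domain cut from an oligomer make me pause over the salt. When a weak electrostatic contact depends on avidity, screening and dilution can pull it apart on a column, and it may need as little as 5 mM NaCl to survive.

However, these exact constructs bind with nanomolar affinity in 200 mM NaCl. The single contact is already strong and tolerates salt. If I load at 50 micromolar and the column dilutes it about tenfold, I will still be more than a thousand times above the dissociation constant. Stripping out the salt would only add risks of adsorption, aggregation and nonspecific binding.

I will therefore use our usual 20 mM HEPES, 150 mM NaCl, pH 7.2. I will add the adaptor in about twofold molar excess, incubate briefly on ice, spin the sample and inject it. Each protein will also get a run of its own. If the mixture gives an earlier peak with both bands on SDS-PAGE, I will pool those fractions and concentrate them for crystal trays.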